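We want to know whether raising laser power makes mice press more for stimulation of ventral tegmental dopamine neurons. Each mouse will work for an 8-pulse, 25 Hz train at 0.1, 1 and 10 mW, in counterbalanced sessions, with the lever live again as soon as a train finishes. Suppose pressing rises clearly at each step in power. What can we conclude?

Press rate depends on both reward and schedule, so unequal rewards can yield equal rates. In such mice, 4, 8 and 16 pulses draw similar pressing under immediate re-arming but separate with a 1 s lockout after each train. A tie would therefore call for comparing both schedules locally, since results vary between labs.

Here, however, every step raises pressing, and no tie is being read as equivalence. With schedule and train fixed and order balanced, the rise is attributable to power. Keep the design and conclude that higher power supports more pressing over this range.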